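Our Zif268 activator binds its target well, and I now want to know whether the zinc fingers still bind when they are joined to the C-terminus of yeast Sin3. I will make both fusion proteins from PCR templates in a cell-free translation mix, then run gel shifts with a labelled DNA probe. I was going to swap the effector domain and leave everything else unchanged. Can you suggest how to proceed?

Make the swap as planned. Zif268–Sin3 is troublesome inside growing yeast, where it can prevent usable colonies, probably by silencing essential genes at chance binding sites. Your proteins are made and assayed outside cells, so there is no growth to impair and no reason to change the binding domain. Confirm that both products are full length, match their amounts, and titrate each against a fixed amount of probe in a zinc-containing buffer without EDTA. Include a translation mix without template, and use unlabelled specific and unrelated competitor DNA to check that the shift is specific.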